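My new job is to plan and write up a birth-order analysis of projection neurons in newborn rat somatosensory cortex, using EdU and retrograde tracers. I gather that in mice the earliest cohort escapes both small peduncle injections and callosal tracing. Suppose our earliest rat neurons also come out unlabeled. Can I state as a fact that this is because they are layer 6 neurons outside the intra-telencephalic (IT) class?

No, I can only offer that as a possibility. They could also be IT or local neurons that never cross the callosum, and assigning them either way could distort birth order. The gap itself is established for E12.5 neurons in mouse barrel field, so I need to check it in rats. I'll pair peduncle tracing with an early callosal fill, piloting the timing from the mouse default of P5. That gives workable IT identification, without proven superiority over exclusion. My write-up will compare traced cells' birth dates and call the remainder unclassified.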